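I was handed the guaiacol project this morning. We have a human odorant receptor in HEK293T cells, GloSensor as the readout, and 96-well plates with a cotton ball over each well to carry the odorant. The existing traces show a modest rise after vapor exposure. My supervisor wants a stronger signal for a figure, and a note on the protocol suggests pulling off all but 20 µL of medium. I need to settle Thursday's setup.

I can see the appeal, since less liquid means a shorter trip and less dilution. But that reasoning only follows the guaiacol, and my light comes from living cells that need water and substrate. At 20 µL I should expect something like a threefold smaller peak than at 50 µL. Whether drying, osmotic stress or substrate loss is responsible remains unsettled.

So I'll pipette 50 µL into each well and keep the controls identical. Uneven volumes would give me differences that look biological.

I shouldn't call that optimal, because the evidence covers little ground and more medium might be better. I'll add wells at 30, 40, 60 and 70 µL, provided the cotton hangs clear. Each volume gets its own unstimulated wells, whose trace I'll subtract before scaling to the 50 µL peak. I want three independent runs before switching.

I'll also spike forskolin into spare wells at a fixed final concentration. If that signal sags in the shallow wells too, I'll suspect the cells or reporter. The figure will show subtracted signal, since a faint baseline can exaggerate fold change.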